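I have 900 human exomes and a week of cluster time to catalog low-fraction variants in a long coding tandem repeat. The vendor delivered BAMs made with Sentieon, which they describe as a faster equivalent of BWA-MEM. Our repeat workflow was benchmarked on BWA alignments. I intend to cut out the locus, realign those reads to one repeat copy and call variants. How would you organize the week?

Spend it mostly on remapping. Supposedly equivalent pipelines can divide reads differently between a repeat and its near-identical neighbors. Cutting out the locus locks in those choices, and realignment cannot undo them.

Request complete FASTQs, or regenerate pairs from whole BAMs grouped by read name. Align everything genome-wide using your benchmarked BWA command, version and reference, then extract.

Accuracy can otherwise fall substantially, although it is unclear whether software, settings or reference is responsible. Run a subset through both routes. Only matching calls justify keeping the vendor's BAMs for the remainder.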